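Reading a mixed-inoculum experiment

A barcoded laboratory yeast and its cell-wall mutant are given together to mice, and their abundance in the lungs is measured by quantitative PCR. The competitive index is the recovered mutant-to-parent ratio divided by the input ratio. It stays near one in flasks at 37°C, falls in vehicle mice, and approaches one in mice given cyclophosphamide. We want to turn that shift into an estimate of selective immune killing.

Match core temperatures between groups before equating the shift with killing. To see why, let each strain change exponentially at rate g(T) − k, where g is intrinsic net growth at temperature T and k is immune killing. With Δ denoting mutant minus parent, after time t:

ln(index) = t × [time-averaged Δg(T) − Δk].

Subtracting vehicle from drug gives:

Shift in ln(index) = t × [change in averaged Δg − change in Δk].

The shift isolates killing only if the growth term vanishes. The flasks establish merely that Δg(37°C) is zero. Mice approach 38°C nightly, where Δg may be sharply negative, and cyclophosphamide can cool them by about 1°C. Sharing a host does not cancel this, because the strains respond differently.

Therefore, measure Δg at verified temperatures of 36, 37, 38 and 39°C, and compare it with each group's day and night core readings. Warming treated mice to match controls removes the thermal term, leaving immunity or other drug effects. Evidence for thermal rescue remains indirect, so use that control to test it.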